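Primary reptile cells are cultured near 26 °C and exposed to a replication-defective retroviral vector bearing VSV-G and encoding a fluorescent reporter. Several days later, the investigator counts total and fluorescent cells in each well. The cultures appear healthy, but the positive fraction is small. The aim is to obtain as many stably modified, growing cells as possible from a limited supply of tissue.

Begin with what makes a cell count as positive. A particle must enter, copy its RNA into DNA and integrate that DNA, and the cell must express it. Call the probability of completing this chain p(T), where T is the temperature during infection.

The cell must also survive and divide again, which a transduced cell does with probability s(T, t) after an exposure of length t. For N starting cells at a fixed dose and exposure, the useful yield is:

Y = N × p(T) × s(T, t).

Infecting at the growth temperature protects s but leaves p low, because mammalian vectors perform poorly near 26 °C. Their enzymes may need more warmth, although this explanation is untested.

Next, consider timing. Much of the vector's work happens within about a day, and an integrated gene is inherited thereafter. Heat injury, meanwhile, accumulates with exposure. A short warm period can therefore raise p considerably while costing little in s. It follows that infection and growth temperatures should be chosen separately:

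1. Grow the cells to about 40% confluence at their normal temperature.
2. At biosafety level 2, give each well of a six-well plate 1 mL of filtered supernatant and 1 mL of complete medium, with 4–8 µg/mL polybrene.
3. Hold at 37 °C in humidified 5% CO₂ for 12–20 hours.
4. Exchange the inoculum for 2 mL of fresh medium and restore the growth temperature.
5. Read fluorescence around day three and on days five to seven.

The argument cannot supply s for an unfamiliar species, and evidence beyond sea turtle fibroblasts is lacking. Estimate Y in replicate wells at the growth temperature, 30 °C and 37 °C, keeping batch, dose and time fixed. At each temperature, vector-free wells with and without polybrene distinguish heat injury from reagent toxicity. Take the highest Y, shortening the exposure or using 30 °C if recovery suffers.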